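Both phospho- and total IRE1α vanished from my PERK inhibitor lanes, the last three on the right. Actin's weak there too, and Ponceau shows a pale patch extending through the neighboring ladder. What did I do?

You most likely had a local transfer failure, from a trapped bubble or poor contact between the gel and membrane on that side. The ladder is the giveaway, since neither your inhibitor nor underloading could make it fade. IRE1α probably vanished while actin survived because it is much less abundant and, at about 110 kDa, harder to transfer.

The shape of the patch is the quickest way to narrow it down:

1. A round or oval patch with sharp edges suggests a bubble. Assemble the sandwich with plenty of buffer and roll it out after adding each layer.
2. A gradual fade toward the edge suggests uneven pressure. Replace flattened sponges or add filter paper until the cassette closes snugly, and check that it is fully submerged. For semi-dry transfer, center the stack and wet it evenly.
3. An irregular patch, particularly on PVDF, suggests incomplete wetting or drying. Soak PVDF in methanol for about 30 seconds until uniformly translucent, then equilibrate it in transfer buffer and keep it wet. Nitrocellulose goes straight into buffer.

If you still have the gel, stain it with Coomassie. Extra protein left in the matching area would confirm the problem, although an empty gel wouldn't exclude it.

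Rerun the same lysates, as there is no reason yet to repeat the treatment. Reprobing won't recover protein that never reached the membrane, and normalizing to the weak actin won't correct for it, so don't quantify those lanes. Next time, alternate vehicle and inhibitor samples so a local defect can't mimic a drug effect, and photograph the Ponceau before committing any antibody. If the patch returns in the same position, try another cassette or transfer unit.

If you are short of lysate, test the setup with a spare sample loaded across the gel first. Once that transfers evenly, run the real samples with their controls and compare phospho-IRE1α to total.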